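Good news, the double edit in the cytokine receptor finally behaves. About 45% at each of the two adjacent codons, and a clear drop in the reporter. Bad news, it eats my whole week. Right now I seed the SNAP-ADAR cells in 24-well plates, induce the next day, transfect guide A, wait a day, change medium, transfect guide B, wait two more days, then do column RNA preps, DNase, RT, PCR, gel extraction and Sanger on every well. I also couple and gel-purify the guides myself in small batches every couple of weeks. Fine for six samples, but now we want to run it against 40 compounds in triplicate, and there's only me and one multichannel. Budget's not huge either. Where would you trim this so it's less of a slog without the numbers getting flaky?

I'd transfect both guides together, move to 96-well plates and use the reporter as the screen, sequencing only hits and controls.

1. Put your two existing guides in one mix, which saves a day and a medium change. Short guides appear to edit and then leave, so overlapping sites needn't compete. Keep each at its working concentration, and titrate the total if editing drops, since they share one enzyme pool. This isn't guaranteed for every pair, so keep sequential transfection in bulk as a fallback.
2. Induce and transfect in one flask or dish, then distribute about 20,000 to 30,000 cells per well. Every compound then sees the same edited population.
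3. Fit the 120 samples plus controls on three plates, one replicate each, with vehicle and scrambled-guide wells throughout and buffer in the edges. Include a viability readout, since toxicity can mimic a reporter drop.
4. Replace columns with direct lysis and one-step RT-PCR, using intron-spanning primers if possible. Keep DNase for an intronless construct. If you get one band, send it for enzymatic cleanup and plate Sanger without gel extraction.
5. Make one guide batch for the whole screen, test it once and freeze single-use aliquots at minus 80.

Before committing, compare old and new workflows on six samples, aiming for agreement within about five percentage points. Check the reporter too, since existing receptor needs time to turn over. Freeze lysates from every well so hits need no rerun. If the compounds are meant to alter editing itself, add them before editing gets going and consider pooled barcoded amplicon sequencing.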